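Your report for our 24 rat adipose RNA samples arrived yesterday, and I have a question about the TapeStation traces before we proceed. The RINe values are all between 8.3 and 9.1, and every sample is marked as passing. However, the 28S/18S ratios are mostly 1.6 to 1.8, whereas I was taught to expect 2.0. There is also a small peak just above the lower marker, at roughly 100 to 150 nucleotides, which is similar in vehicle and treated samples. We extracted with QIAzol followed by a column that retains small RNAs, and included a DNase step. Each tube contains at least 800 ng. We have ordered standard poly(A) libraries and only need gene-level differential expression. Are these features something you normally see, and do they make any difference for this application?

Yes, both features are normal for RNA prepared this way, and neither is a reason to change your poly(A) libraries. Please go ahead with all 24 samples.

- Ratios of 1.6 to 1.8 are common in intact tissue RNA. The textbook 2.0 is often not reached, and the ratio is sensitive to how the peaks are integrated. RINe is the more useful guide, and your 8.3 to 9.1 is comfortably above the usual requirement of 7 or 8, with little spread between samples.

- The peak at 100 to 150 nucleotides fits the small RNAs that your column is designed to retain, mainly tRNA and 5S and 5.8S rRNA. Sizing is approximate that close to the marker. Degradation would instead give a broad smear below the ribosomal peaks and a lower RINe. Poly(A) selection removes these small RNAs, so no extra cleanup is needed.

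- Your 800 ng is ample for standard poly(A) preparation. Small RNAs contribute to that total, but not enough to matter at this input.

The one useful thing to do now is to make sure the sample sheet lists treatment group and extraction batch, so that vehicle and treated samples can be balanced across library preparation and sequencing. Keep any RNA you have retained at minus 80°C in case a library needs repeating.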